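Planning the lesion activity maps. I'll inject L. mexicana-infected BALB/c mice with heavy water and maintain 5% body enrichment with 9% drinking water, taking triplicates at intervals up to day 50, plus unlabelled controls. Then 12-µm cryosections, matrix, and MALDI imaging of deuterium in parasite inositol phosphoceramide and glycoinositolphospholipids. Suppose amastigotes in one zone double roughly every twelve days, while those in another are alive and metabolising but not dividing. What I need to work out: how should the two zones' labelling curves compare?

Heavy water at 5% should barely affect growth and reaches both zones freely. Thaw-mounting and matrix solvent exchange away deuterium on oxygen and nitrogen but leave carbon-bound label intact. Matrix and tissue can suppress ionisation locally, although this largely cancels in isotope ratios.

The important side effect is that heavy water labels replacement lipid as well as lipid made for growth. The new fraction is approximately 1 − exp[−(g + k)t], where k is turnover and g is 0.058 per day for twelve-day doubling, or zero without division. With an illustrative twelve-day turnover half-life in both zones, day-12 labelling would be 75% versus 50% of plateau. Nearly erasing that gap would require half-lives of roughly two days or less, or substantially faster turnover in the nondividing cells. Neither is likely given the frugal metabolism of lesion amastigotes.

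The dividing zone should therefore label faster, reaching at least about 50% of plateau by day 12, 75% by day 24 and 94% by day 50. The nondividing zone should rise more slowly through turnover towards a similar plateau, so early and intermediate samples will separate them best. Converting either curve into a doubling time would require an independent measure, such as DNA labelling.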